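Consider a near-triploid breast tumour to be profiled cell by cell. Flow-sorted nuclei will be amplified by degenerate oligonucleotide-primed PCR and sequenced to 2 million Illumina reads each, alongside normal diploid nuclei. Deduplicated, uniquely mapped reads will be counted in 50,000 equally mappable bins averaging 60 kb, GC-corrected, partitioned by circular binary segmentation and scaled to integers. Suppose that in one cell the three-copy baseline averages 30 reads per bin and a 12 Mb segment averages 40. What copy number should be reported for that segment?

Sparse single-cell sequencing measures copy number by counting. Once bins have equal mappability and GC bias has been corrected, the expected number of reads in a bin is proportional to the number of DNA copies present. A three-copy baseline of 30 reads gives 10 reads per copy, so two, three, four and five copies should average 20, 30, 40 and 50 reads.

Individual bins are noisy, and whole-genome amplification adds to that noise, but a 12 Mb segment contains about 200 bins. Counting error alone gives a standard deviation of roughly 6 reads per bin and a standard error of about 0.45 for the segment mean. Even if uneven amplification tripled that error, the mean would sit about seven standard errors from either neighbouring integer state. The segment is thus easily long enough to be detected and assigned confidently.

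The calculation is 3 × 40/30 = 4. The segment should be reported as four copies, a gain of one copy over this cell's triploid baseline.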